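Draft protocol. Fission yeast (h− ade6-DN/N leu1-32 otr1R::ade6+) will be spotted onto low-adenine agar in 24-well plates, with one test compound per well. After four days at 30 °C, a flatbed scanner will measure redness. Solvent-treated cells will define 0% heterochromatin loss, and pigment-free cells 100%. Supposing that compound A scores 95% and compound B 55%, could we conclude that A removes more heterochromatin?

Comments. The top of this scale is set by absence of signal, although the claim concerns absence of a structure. Those endpoints need not coincide. If total loss leaves some signal behind, it will be scored as partial, while treatments acting elsewhere can score higher.

For this reporter, the endpoint can depend on the endogenous ade6 allele. Cells lacking Clr4 have no H3K9 methylation and are almost white with ade6-m210, yet can be plainly pink with your ade6-DN/N. Chaperone mutants can be whiter while retaining subtelomeric heterochromatin, and their pallor is unexplained.

B might therefore be the complete inhibitor, while A disturbs chaperones, transcription or pigment synthesis. That is only a suspicion, because the evidence is qualitative, comes mostly from mutants and is inconsistent across labs. It still means that the scores alone cannot support your conclusion.

1. Include the parent and clr4∆, both with ade6-DN/N and solvent, on every plate, and see where the deletion scores.
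2. Use that score as the reference for complete loss. Prioritise compounds that match it, and list much whiter wells separately.
3. Test whether A and B raise the reporter transcript by RT-qPCR.
4. Compare them by H3K9me2 ChIP at dg and tlh, relative to act1. Claim complete loss only if both sites reach the clr4∆ background.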